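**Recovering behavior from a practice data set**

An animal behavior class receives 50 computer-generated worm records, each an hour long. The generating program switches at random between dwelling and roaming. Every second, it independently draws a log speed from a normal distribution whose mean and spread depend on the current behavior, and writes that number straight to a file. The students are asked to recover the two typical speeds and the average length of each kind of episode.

Before choosing a model, consider where the observations came from. Camera tracks contain glitches and abrupt movements that remain extreme on a log scale. Under Gaussian emissions, these can force false switches, which is the reason for using Student's t with pooled covariance and a fixed transition penalty.

Here, every value is a normal draw written directly to disk. Nothing introduces heavy tails, so a standard Gaussian hidden Markov model matches the process exactly.

Initialize two states at the lower and upper quartiles of log speed, using the overall variance and a switching probability of 0.01. Run forward-backward on each record. Re-estimate each mean and variance from the posterior weights, and the transition probabilities from the expected counts. Continue until the likelihood settles, and repeat from several starting points.

Exponentiating each fitted mean gives that state's median speed. If a is the probability of leaving a state per frame, its mean episode length is Δt/a. Resampling whole records and refitting provides confidence intervals for both quantities.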